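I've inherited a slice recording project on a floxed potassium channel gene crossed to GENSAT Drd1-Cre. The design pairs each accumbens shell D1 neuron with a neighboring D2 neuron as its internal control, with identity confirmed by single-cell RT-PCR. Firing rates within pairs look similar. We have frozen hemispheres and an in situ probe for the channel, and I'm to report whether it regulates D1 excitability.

Reporting "no effect" could mean mistaking two depleted cells for a knockout and its control. This driver can strip a floxed gene's mRNA from most shell D2 neurons as well. That isn't established for our channel, so I'll hybridize conditional, Cre-negative and germline-null tissue together, co-labeling Drd1 and Drd2. The null matters because a probe against deleted exons may still call roughly one cell in five positive. For each type, I'll convert positive fractions to retention: (conditional − null) / (Cre-negative − null). The recordings also need matching cell types from Cre-negative littermates.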